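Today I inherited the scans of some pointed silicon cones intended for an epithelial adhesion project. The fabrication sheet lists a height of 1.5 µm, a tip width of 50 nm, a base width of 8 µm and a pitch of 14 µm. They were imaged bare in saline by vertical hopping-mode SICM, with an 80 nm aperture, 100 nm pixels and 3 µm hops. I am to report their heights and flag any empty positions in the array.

A hasty report could call these scans unreliable on seeing "silicon" and "50 nm tip", and send everyone off to repeat them with a tilted pipette. I should check whether the reason for doing that applies.

Sharp features can disappear when their walls are within a few degrees of the pipette's direction and their apex is too small to catch. The current then stays above the setpoint almost down to the substrate. But these cones have 8 µm bases. Their wall angle from vertical is arctan[(8000 − 50)/(2 × 1500)], about 69°, so the flanks rise at only 21°. They face the aperture well enough to stop each approach, and each cone spans about eighty pixels. I can use the vertical data in the ordinary way.

1. I'll confirm the height calibration and look for streaks or other signs of a blocked pipette. The 3 µm hops already give ample clearance.
2. I'll fit a plane to the floor between cones and subtract it, masking the cones so they don't bias the fit. The remaining scatter on the floor will give me a noise estimate.
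3. I'll measure each summit above that plane, checking that neighbouring pixels support it. The nearest pixel can be about 70 nm from the centre, which on this slope costs less than 30 nm, or under 2% of the height.
4. I'll allow for ordinary rounding by the pipette, and won't quote the apparent apex width as the true tip size.
5. I'll overlay the 14 µm lattice and flag fully scanned positions that are flat. An intact cone this broad would have registered, so I can count those positions as empty.

The report will give the mean height, its spread and a map of any vacancies, all from the scans already in hand.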